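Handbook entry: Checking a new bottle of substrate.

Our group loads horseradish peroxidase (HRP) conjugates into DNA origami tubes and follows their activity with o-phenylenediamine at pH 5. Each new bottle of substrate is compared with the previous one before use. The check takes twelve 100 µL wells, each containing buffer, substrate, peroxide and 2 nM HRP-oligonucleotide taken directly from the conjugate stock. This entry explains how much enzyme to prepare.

These wells contain only free conjugate. Dosing becomes uncertain when HRP sits inside origami counted by DNA absorbance: open tubes can be fivefold or more below free enzyme, while closed cages can approach tenfold above it. That evidence is mixed, so loaded constructs need their own comparison with free conjugate. Here, ordinary dilution is right.

1. Allow 2 × 100 × 12 / 1000 = 2.4 pmol plus pipetting excess, because the stock concentration counts enzyme itself.
2. Use one dilution for both bottles, so only the substrate differs.
3. Compare blank-corrected initial slopes, which exclude background oxidation.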